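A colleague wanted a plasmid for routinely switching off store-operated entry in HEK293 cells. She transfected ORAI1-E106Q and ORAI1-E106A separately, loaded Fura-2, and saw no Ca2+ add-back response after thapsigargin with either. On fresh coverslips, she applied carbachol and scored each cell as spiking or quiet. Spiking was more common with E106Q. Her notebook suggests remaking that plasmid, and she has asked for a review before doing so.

Calling the plasmid faulty would mistake an expected behavior for a technical failure. Both mutants can flatten an add-back while only partly inhibiting oscillations, and E106Q is the weaker inhibitor in HEK293 cells. Channels containing it can still conduct, and a trickle invisible to Fura-2 apparently replenishes stores between spikes.

The main omission is a sample showing how cells with no entry respond to carbachol. She should run ORAI triple knockouts or Gd3+-blocked cells alongside both mutants and vector controls, all in 2 mM Ca2+. The carbachol dose should make most controls oscillate, and the mutants should be compared at similar expression. Without entry, she should expect a few spikes at most.

Next she should expose the mutant cells to 5 µM Gd3+. Loss of the surviving spikes would point to residual influx, whereas triple knockouts should be inhibited no further. Finishing the agonist recordings with thapsigargin will let her relate each cell's spiking to its maximal entry.

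Her scoring also needs three categories. Oscillators spike repeatedly and return to baseline, plateau cells hold at least 25% of their initial peak for five minutes, and nonresponders give one spike or none. She should report fractions per coverslip and frequency among oscillators, since weaker entry can turn plateaus into oscillations and inflate her present count.

Wherever spiking fades, she should repeat the run in 1 mM Gd3+, which blocks extrusion as well as entry. Recovery would show that release and reuptake still work. Any claim about NFAT needs its own assay, because spiking can continue without NFAT translocation.

I would not yet approve either plasmid as an off switch. The residual influx is an inference, and persistence with mutants is documented only for about 15 minutes in carbachol-treated HEK293 cells. E106Q largely stops oscillations in HSG salivary cells, so each new line needs its own zero-entry comparison.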